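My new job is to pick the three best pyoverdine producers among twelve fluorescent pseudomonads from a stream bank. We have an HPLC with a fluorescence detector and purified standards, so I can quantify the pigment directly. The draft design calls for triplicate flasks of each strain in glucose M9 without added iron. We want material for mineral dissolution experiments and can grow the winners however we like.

I should run every strain on glucose and on succinate in parallel, with a third substrate if flasks allow, and rank by each strain's best concentration. HPLC measures only what the cells made. Even at similar growth, a pseudomonad may make roughly twice as much on succinate, and some look negative on glucose. Triplicates would just repeat that handicap. Preferences vary, so I cannot assume succinate always wins either.

I will leave phosphate at full strength, because cutting it can lower production and I have no indicator dye to protect.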